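Antibiotic protection assays count bacteria inside host cells after a drug kills those outside. A low "maintenance" dose left in the medium afterwards can create a survival difference between strains of unequal drug sensitivity. With two related Burkholderia species in mouse bone marrow-derived macrophages, 20 µg/ml kanamycin left on for seven hours lowers the recovered counts of both and makes the more sensitive species look like the poorer survivor. This happens even though the same dose causes little or no killing in medium alone. Without the maintenance dose, both species multiply similarly.

Two familiar reassurances therefore fail. A dose that barely kills in medium is not necessarily harmless in the assay, and treating all strains identically does not cancel a bias that affects them unequally.

The likely reason is that macrophages take up the antibiotic, exposing the bacteria inside and affecting the more sensitive strain most. Alternatively, the drug may suppress extracellular or surface-attached growth that adds to drug-free counts. Either way, a gap that appears only with the drug is poor evidence that strains differ in their ability to withstand macrophages.

Use a short kill step, wash thoroughly, and continue in antibiotic-free medium. Choose a kill dose that eliminates every strain in your culture medium within one to two hours. For these relatively resistant bacteria, workable conditions are one hour of infection at one bacterium per cell, two hours of 500 µg/ml kanamycin, and lysis for colony counts at 3 hours (the baseline) and 10 hours after infection. The kill step might itself lower the baseline of a highly sensitive strain, so a low baseline alone does not demonstrate an uptake defect.

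Drug-free medium leaves extracellular growth unchecked, so plate supernatants alongside lysates. In this system, supernatants appear to hold very few bacteria through 10 hours, with the first arriving at about 8 hours. Longer incubations or other organisms may allow more regrowth.

Whether the bias extends to other antibiotics, bacteria or host cells isn't established, and neither is a safe maintenance dose. If you need maintenance antibiotic in another system, split each strain's wells after the kill step between your usual dose and drug-free medium, then compare survival. Keeping the drug is reasonable if it changes neither survival nor the gap between strains.

By default, leave the antibiotic out after the kill step, especially when comparing strains that differ in sensitivity to it.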